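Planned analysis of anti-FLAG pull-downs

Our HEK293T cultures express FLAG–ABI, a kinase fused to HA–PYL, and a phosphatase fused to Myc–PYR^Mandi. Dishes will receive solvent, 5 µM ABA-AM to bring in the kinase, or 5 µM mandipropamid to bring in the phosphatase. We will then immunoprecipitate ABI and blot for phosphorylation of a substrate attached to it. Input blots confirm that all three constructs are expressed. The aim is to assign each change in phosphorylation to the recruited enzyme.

Before interpreting phosphorylation, we must establish an ABA-AM dose that recruits mainly the kinase. At 5 µM it is likely to bring in some phosphatase too, because PYR^Mandi has not entirely lost its ancestral ABA response. Coexpressed PYL does not suppress that response completely. We anticipate no matching activation of PYL by mandipropamid.

First, we will probe every precipitate for both HA and Myc, keeping the corresponding ligand present during lysis and washing. Each band will be divided by recovered FLAG and corrected by subtracting the solvent value. Relative leak will be the corrected Myc signal with ABA-AM divided by that with mandipropamid.

Next, we will compare 5 µM, 1 µM, 500 nM, 200 nM and 100 nM ABA-AM, selecting a concentration with clear HA recovery and minimal Myc. Our first candidate is 200 nM, at which unintended binding should be less than about a tenth.

That estimate has only modest support, from live-cell imaging. Because washing can strip weak complexes, we will also confirm selectivity in intact cells by imaging ABI recruitment to separately anchored receptors.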